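A plant biologist who gives two proteins complementary pieces of a fluorescent marker naturally assumes that the glow shows everywhere they meet. Yet with a very small membrane protein, exchanging the pieces can leave plastids shining while mitochondria go dark. Possibly one piece covers the signal that directs the protein there.

Chemists have similar trouble when catching phosphate-bearing peptides on immobilized iron. Tags added for quantification leave the phosphates intact, yet tagged peptides can wash through where untagged ones stick, for reasons still unsettled. What remains looks excellently pure. In both cases, labelling removes part of the picture while the remainder looks healthy.

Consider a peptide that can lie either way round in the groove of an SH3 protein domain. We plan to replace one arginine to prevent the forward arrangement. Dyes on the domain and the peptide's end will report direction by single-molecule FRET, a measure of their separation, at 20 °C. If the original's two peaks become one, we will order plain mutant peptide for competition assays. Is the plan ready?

An absence seen with labelled material is about to be credited to unlabelled material, although a label can itself cause absences. Reversing the peptide gives its dye different neighbours, so it may fit badly in just one direction. The forward complexes would then go missing like the mitochondrial glow or the escaped peptides, and the surviving peak would offer false reassurance. Later assays would treat a two-way binder as a one-way binder.

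For this peptide, that is only a suspicion. In the bacterial pair dockerin and cohesin, however, a terminal dye can turn a weak mutation into an apparent knockout while labelled wild type keeps both peaks. The supposedly excluded orientation can predominate without dye.

Add an independent readout, such as NMR, after confirming that it distinguishes the directions. Measure the mutant complex with and without dyes, ideally beside both forms of the original. Call the peptide one-way only if the undyed mutant proves to be so.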